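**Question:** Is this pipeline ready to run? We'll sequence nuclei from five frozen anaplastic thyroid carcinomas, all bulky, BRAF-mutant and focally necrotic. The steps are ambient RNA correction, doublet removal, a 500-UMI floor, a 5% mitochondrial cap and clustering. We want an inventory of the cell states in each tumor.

**Best answer:** One step rejects profiles unseen for failing to look like the textbook case. Rules like that systematically erase unusual but real examples. Screens that require amyloid aggregates to dissolve on boiling, for instance, miss the most resistant amyloids.

Your cap would do this to dying regions, leaving an inventory short of malignant states. In necrotic thyroid tumors, abundant mitochondrial RNA can reflect death within the patient, and 5% may cost you most of a sample.

Move the cap to roughly 50%, treating that as a starting value. Subcluster the mitochondria-rich nuclei and check markers and copy number. Keep identifiable populations backed by good RNA integrity and cleaved caspase-3 in adjacent sections, and remove low-complexity clusters with no lineage.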